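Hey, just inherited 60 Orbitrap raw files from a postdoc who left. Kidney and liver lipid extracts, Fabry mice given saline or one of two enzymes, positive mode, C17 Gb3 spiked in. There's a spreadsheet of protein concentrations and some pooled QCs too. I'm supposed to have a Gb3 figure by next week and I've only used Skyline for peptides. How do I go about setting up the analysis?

Stay with Skyline and switch to its molecule interface, which reads the raw files directly. First open a pooled QC in FreeStyle or Qual Browser to check the scan range, resolution, available MS2 and dominant adduct of C17 Gb3.

Build a transition list with name, formula, adduct and charge, taking formulas from LIPID MAPS. Start with d18:1 Gb3 carrying 16:0, 18:0, 20:0, 22:0, 22:1, 23:0, 24:0 and 24:1, plus each with one and two extra hydroxyls (15.9949 Da apiece). Try protonated, sodiated and ammonium adducts, then quantify the same one throughout. If you choose sodium, beware that potassium adducts mimic hydroxylation within 0.021 Da. Use centroided MS1 extraction at 5 to 10 ppm, and make C17 the surrogate standard for normalization.

Import the QCs and a saline kidney first to establish retention times, confirming identities by hexose losses if you have MS2. Then import everything and inspect the integrations. Keep species with QC CVs below about 20%, sum their ratios to C17, multiply by the spike amount and divide by the milligrams of protein extracted. Plot individual mice by treatment, one panel per tissue, and compare log sums by ANOVA with Tukey's test. Use the total for liver and the non-hydroxylated sum for kidney, where hydroxylated Gb3 tends to resist the enzyme and can mask treatment differences. Show both hydroxylated classes and the total alongside, to check that pattern and report what remains stored.

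Message the postdoc today for the sample key, spike amount and homogenate volume extracted. If the amounts are lost but were constant, you can still report percent of saline. Without a calibration curve, label any concentrations as estimates.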